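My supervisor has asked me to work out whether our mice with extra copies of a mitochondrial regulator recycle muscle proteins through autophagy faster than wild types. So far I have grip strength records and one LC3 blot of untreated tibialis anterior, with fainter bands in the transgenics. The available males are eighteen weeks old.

Faint bands could reflect low production or rapid removal, so I need each genotype's LC3-II gain with colchicine over vehicle. Two daily intraperitoneal doses of 0.4 mg/kg, with collection at 48 hours, generally produce a gain without fasting. Since some labs find none, I will try fed wild types first.

A clear response lets everyone keep eating. If there is none, or induced flux becomes our interest, I will seek approval for additional, closely watched groups briefly fasted during treatment. Those address induction only. More drug is out, given that 0.6 mg/kg can be lethal.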